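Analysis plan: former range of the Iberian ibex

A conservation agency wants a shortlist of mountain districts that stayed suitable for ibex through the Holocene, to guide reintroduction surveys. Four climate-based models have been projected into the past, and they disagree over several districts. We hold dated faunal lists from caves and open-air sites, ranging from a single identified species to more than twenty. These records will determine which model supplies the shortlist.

We will choose the model whose lead survives across minimum-richness cutoffs. We will not assume that stricter cutoffs improve discrimination. Rich sites, including those without ibex, may cluster in predicted-suitable terrain, so filtering can lower specificity, AUC and the true skill statistic (TSS) while raising sensitivity and precision. A fixed AUC pass mark could then reject a useful map.

Because support for this pattern is limited, we will compare the proportions of rich and poor sites predicted suitable, for presences and absences separately.

Thresholds will come from modern data. Fossils, independent of training ranges, will enter every time slice their dates overlap. Starting with all sites, we will raise the minimum singly to ten species, or until either class becomes scarce, reporting counts and prevalence.

Within cutoffs, ranking will use sensitivity, TP/(TP+FN), Sørensen, 2TP/(2TP+FP+FN), and F2, 5TP/(5TP+FP+4FN), where TP, FP and FN are true positives, false positives and false negatives. Modern fit, fossil TSS and AUC, and an all-present map will screen for overprediction.

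If rankings change, districts on which the leading models disagree will be marked uncertain.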